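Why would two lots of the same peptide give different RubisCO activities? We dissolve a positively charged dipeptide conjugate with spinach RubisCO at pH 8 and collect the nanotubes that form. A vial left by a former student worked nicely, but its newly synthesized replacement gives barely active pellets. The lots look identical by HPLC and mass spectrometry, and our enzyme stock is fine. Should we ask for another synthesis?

Another synthesis would probably behave like your new lot. Lyophilized peptide can form nanotubes during storage, which neither HPLC nor routine mass spectrometry reveals. Monomers of some such conjugates inhibit RubisCO while the tubes barely affect it, so the old vial may simply have delivered less monomer. Aging is unreliable, so do the assembly yourself.

Make up 10–20 mM peptide with no enzyme present, sonicate briefly and wait three days at room temperature. Collect the tubes at about 400,000 g for an hour at 4 °C. Throw away the supernatant, because it holds the remaining monomer. Resuspend in fresh buffer, and combine about 0.8 mg/mL tubes with up to 1 mg/mL RubisCO. Going above 2 mg/mL enzyme risks precipitation. After 16–20 hours at 4 °C, pellet again and divide the resuspended pellet's total activity by that of a matched soluble control.

The effect is documented for only a few peptides. To confirm it for yours, compare both lots by electron microscopy and test whether fresh monomer inhibits more than an equal concentration of isolated tubes.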